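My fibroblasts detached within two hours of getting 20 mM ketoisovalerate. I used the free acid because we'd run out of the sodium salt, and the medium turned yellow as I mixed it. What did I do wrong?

You almost certainly acid shocked them. At 20 mM, the free acid consumes much or all of the medium's bicarbonate, and yellow phenol red means the pH is below about 6.8.

1. Dilute the acid in cold water and slowly add about one equivalent of NaOH, going dropwise near pH 7.0 to 7.4 because it overshoots easily.
2. Make up to 0.5 M, sterile filter and freeze in aliquots.
3. Use 40 µL per mL of final medium, equilibrate in the incubator, and confirm the pH before adding it to cells.

Start with fresh cells and include a 20 mM NaCl control, since the neutralized supplement adds roughly 40 mOsm/kg. If they still detach at normal pH while that control looks healthy, try 1, 5 and 10 mM.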